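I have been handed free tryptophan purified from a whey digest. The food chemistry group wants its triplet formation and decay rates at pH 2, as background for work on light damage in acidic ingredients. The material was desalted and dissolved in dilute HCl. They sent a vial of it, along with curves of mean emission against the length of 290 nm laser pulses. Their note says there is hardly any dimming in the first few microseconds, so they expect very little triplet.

I can't accept that reading yet, because desalting has left this tryptophan in unbuffered acid. There its emission grows over roughly 0.5–10 µs, just when the triplet should be pulling it down. The probable explanation is that excitation makes the carboxyl group more acidic, turning dim cations into brighter zwitterions that are slow to change back. A fit containing only dark states would mistake the cancellation for a lack of triplet.

What matters most, then, is a new solution. I'll make 5 µM tryptophan in 40 mM HEPES, using 0.238 g for 25 mL and titrating to pH 2 with HCl before filling to the mark. HEPES looks odd at this pH, but I want it for proton exchange, which it should speed about fortyfold.

Next I'll check that this is enough for the whey material. At my top irradiance I'll run 0, 1, 10, 20 and 40 mM, all at the same pH. I need the rise to vanish and the last curves to agree in shape, since a leftover rise could simply make a decay shallower.

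Then I'll record at about 1% duty cycle and several irradiances from 5 to 90 kW/cm². I'll also deoxygenate one portion to enlarge its triplet amplitude.

I'll fit the buffered curves globally with a triplet, a radical relaxing in 60–100 µs and one slower dark state. Below saturation, the triplet fills at b = σΦ·τ·kisc, the product of excitation rate, fluorescence lifetime and intersystem crossing rate. If it decays at kt, its amplitude is b/(b + kt) and its relaxation rate is b + kt. I need τ for this pH, about 1 ns, as using 3 ns could shrink kisc threefold.

For comparison, neutral tryptophan has kisc near 28 µs⁻¹ and kt near 0.74 µs⁻¹ in air, though neither is independently established in acid. I'll also tell the group that 100 ns pulses cannot resolve a protonated triplet lasting a few tens of nanoseconds.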